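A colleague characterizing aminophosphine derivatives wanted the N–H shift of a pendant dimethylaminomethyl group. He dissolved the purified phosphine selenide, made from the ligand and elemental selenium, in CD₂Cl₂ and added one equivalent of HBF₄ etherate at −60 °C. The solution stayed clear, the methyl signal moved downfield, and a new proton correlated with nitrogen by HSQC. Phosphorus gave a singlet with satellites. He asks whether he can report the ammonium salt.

Most chemists would reach first for a strong acid with a weakly coordinating anion, and here that is right. The choice becomes risky with phosphine silver chloride complexes, where AgCl can precipitate and leave phosphorus protonated. Cold HCl is then used to retain the metal. His compound is a selenide and contains no silver, so that route is absent. The singlet is normal, its selenium satellites show an intact P–Se bond, and the HSQC places the proton on nitrogen. He should report the ammonium tetrafluoroborate, stating the solvent and temperature.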